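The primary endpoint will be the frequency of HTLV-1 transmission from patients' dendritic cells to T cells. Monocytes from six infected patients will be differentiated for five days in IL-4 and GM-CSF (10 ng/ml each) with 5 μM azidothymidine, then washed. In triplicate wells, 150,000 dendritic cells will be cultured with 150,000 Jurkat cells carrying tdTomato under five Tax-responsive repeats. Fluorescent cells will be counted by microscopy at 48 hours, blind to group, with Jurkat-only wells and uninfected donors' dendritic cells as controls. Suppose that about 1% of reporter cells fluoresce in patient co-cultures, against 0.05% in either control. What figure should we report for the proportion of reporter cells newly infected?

Subtracting background gives us 0.95%, so let's ask what makes those cells red. The reporter detects Tax, whether or not the Jurkat cell has acquired a provirus.

First we have the azidothymidine, which could carry over and suppress infection. After washing and dilution, that should be minor. But the drug doesn't stop existing proviruses from making Tax and Env, either in dendritic cells or in any accompanying patient T cells.

Then we have the cell surfaces. Env mediates viral entry, but it also fuses infected cells with their neighbours, and Jurkat cells are susceptible. Fusion gives the reporter both ready-made Tax and a donor provirus to make more. Free Tax is probably too dilute to matter much, although transfer at contacts or in vesicles could add signal. We need only about 1,400 events among 150,000 reporters to explain the whole excess. These routes are also quick, whereas infection needs reverse transcription, integration and Tax expression before tdTomato can accumulate. At 48 hours they could supply much or most of the signal, and a two-cell fusion is easily counted as one cell. Neither control contains Tax or Env, so neither measures this.

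We should report about 0.95% Tax-dependent reporter activation above background, and give no figure yet for new infection, which may be much lower. To get one, we run parallel co-cultures with raltegravir or azidothymidine present throughout, pretreating the reporters, and take the drug-sensitive portion. We can confirm it by finding new proviruses in sorted single red cells lacking donor markers.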